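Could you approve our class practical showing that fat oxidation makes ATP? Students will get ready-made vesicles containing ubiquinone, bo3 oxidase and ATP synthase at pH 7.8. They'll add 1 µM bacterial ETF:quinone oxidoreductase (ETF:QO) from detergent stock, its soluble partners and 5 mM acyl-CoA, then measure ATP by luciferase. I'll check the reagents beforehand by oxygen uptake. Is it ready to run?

Your rehearsal tests an earlier step than the students will, and early signs often survive a failure downstream. In ageing mutant flies, for instance, nerve branches can stain perfectly well while their synapses decay.

Your oxygen trace could be equally flattering, since respiration continues in vesicles that can't hold protons. You would pass the reagents, and the class would find no ATP. ETF:QO added to finished vesicles at 0.5 µM or more carries electrons but impairs ATP synthesis, probably by causing a leak.

Please build it into the vesicles yourself. Per 4 mg of liposomes in 0.5% cholate, add 200 µg synthase, 35 µg oxidase and 120 µg ETF:QO, then desalt to remove the detergent. Rehearse the ATP measurement itself, and hand out the batch once you see a signal that the uncoupler gramicidin eliminates.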